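A test can say no simply because one of its own unstated conditions wasn't met. Chemists check whether the end sugar of a heparin fragment is free of a certain sulfate by seeing whether an enzyme will remove that sugar. Yet many fragments with the position free go uncut, some probably because the enzyme also prefers a sulfate on the sugar next door.

Yeast geneticists detect binding between proteins by making cell growth depend on it. If one partner is rapidly destroyed, a real interaction can yield no colonies. The nutrients in ordinary plates probably keep that partner too scarce. In each case the property is there, while something else needed to display it is lacking. Now try an animal experiment.

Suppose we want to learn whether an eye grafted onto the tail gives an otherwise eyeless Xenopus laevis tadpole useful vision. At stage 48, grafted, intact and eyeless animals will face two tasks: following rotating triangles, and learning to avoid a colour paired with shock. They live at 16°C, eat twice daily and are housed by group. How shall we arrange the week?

Each task has its own unstated condition, and failing it will look like blindness. Avoidance needs learning. Following needs swimming, much as the enzyme wants its neighbouring sulfate and the yeast needs surviving protein. No analogy tells us what makes a tadpole swim, but those who work with them find that hungry ones learn badly and satiated ones often stay still. Feed generously all week, and we'll probably underrate our grafts on the pattern test.

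So finish Monday morning's meal, move every group into clean medium, and run the triangles 24 hours later with no food in between. Pilot that interval for swimming and health, since the optimum is unknown. Refeed straight after Tuesday's test, allow a provisional two days of normal meals, and save feeding before and during the session for Thursday's avoidance training.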